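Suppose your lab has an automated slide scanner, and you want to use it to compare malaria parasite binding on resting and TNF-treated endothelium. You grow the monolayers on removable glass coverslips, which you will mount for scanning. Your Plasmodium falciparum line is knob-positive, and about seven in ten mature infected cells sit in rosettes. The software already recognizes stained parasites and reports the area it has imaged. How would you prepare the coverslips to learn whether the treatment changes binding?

Most of you would add trophozoites for an hour, and you might see almost nothing in either group, probably because rosettes cover the infected cells. Break the rosettes and they reform. Purify the infected cells and they stick to each other. Add heparin and you may block adhesion too. So start with rings, which settle onto the endothelium before they display the adhesin PfEMP1.

First, seed fibronectin-coated coverslips at least 48 hours ahead, aiming for over 70% confluence, and pretreat your TNF group. Confirm at least 60% rosetting in the preceding cycle, since rings can't tell you.

Next, suspend synchronized, unpurified rings at 5% parasitemia and 1% hematocrit in endothelial medium without heparin. An eight-well chamber takes 500 µL per well, so scale by area. Leave them overnight at 37°C in 5% CO₂, using pilot smears to confirm healthy growth to pigmented trophozoites.

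Now take care, because even hand rinsing can strip these weakly held cells. Prop each coverslip upside down in warm, bicarbonate-free RPMI, pH 7.2, and give gravity 30 minutes. Fix in 2% glutaraldehyde for an hour and stain with Giemsa. Don't expect intact rosettes afterward.

Scan at least ten positions chosen beforehand, and divide total bound infected cells by total area in mm². Binding is patchy, so add fields until the estimate steadies.

Include binding and nonbinding nonrosetting lines, started at both stages and washed alike. Immunostain for the rosetting variant, in case a nonrosetting minority is doing the binding. If you later map domains, test whether antibodies reverse adhesion within an hour, because overnight blocking separates domains poorly.

Finally, this rests largely on one line, and experience elsewhere is mixed, so try both starts with yours. Binding may be lower on primary cells and sparse under flow, and a positive coverslip doesn't prove sequestration in a patient.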